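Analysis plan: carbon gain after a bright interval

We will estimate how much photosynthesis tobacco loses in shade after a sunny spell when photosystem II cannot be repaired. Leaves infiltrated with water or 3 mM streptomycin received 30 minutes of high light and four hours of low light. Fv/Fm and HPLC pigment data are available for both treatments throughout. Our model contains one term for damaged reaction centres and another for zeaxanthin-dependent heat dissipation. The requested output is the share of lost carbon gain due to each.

The split depends on giving each treatment its own zeaxanthin decay. A shared decay might seem justified by the epoxidase's nuclear gene, or by overlapping Fv/Fm curves. However, streptomycin can delay epoxidation without worsening Fv/Fm, and the model could then miss the cost of retained zeaxanthin or assign it to damage.

1. We will convert zeaxanthin, antheraxanthin and violaxanthin amounts to a de-epoxidation state, DEPS = 100 × (Z + 0.5A)/(V + A + Z).
2. We will compare DEPS at the end of high light, then fit each decline separately, whatever Fv/Fm shows. A slower fall from a similar peak will be read as reduced epoxidation.
3. Each fitted curve, with its uncertainty, will drive that treatment's dissipation term.
4. We will rerun the model with the water curve in both treatments to show how much the shares depend on this choice.

Extra retention of roughly ten percentage points is plausible but thinly documented, so our own measurements will set its value. Results will be labelled as streptomycin effects, because the link to blocked repair is unproven.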